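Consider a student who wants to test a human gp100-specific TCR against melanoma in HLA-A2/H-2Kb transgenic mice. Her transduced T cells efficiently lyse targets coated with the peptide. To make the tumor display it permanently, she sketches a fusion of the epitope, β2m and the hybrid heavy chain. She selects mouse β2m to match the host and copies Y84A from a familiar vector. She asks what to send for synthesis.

She should order the fusion with human β2m, the native tyrosine at position 84, and H74L, using mature heavy-chain numbering. Her original single-chain trimer could fail to stimulate her T cells at all. Exchanging Y84A for a disulfide trap while keeping mouse β2m carries the same risk in this chimera.

The revised design is the best-supported starting point, although it rests on little evidence and it is unclear which alteration restores recognition. Before implanting tumors, she should confirm specific killing and cytokine secretion, using a matched trimer bearing an unrelated peptide as the control.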